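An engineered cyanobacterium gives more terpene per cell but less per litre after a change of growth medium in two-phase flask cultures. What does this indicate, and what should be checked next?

Most likely the new medium supports less biomass, and the gain per cell is too small to compensate. That gain could reflect carbon diverted from growth to terpene, but it does not by itself show a more active pathway.

I would check the following, in order:

1. Confirm the normalisation with cell counts or dry weight, since medium changes can alter cell size and OD750.
2. Measure growth and titre every two days. Divide the product made in each interval by its duration and mean biomass, because endpoint ratios flatter cultures that have stalled or lost cells.
3. Grow triplicates in both media with and without overlay, since a solvent that is harmless in one medium can inhibit dilute cultures in another. Poor growth only in the new medium under solvent indicates a combined stress, so try adding the overlay after about 72 hours, or at OD750 around 0.5.
4. Follow pH and colour. Yellowing with an early plateau suggests nutrient limitation and calls for feeding, while pH drift calls for buffer, particularly with ammonium.
5. Spike terpene into both spent media under overlay to confirm equal recovery.

If the higher specific rate holds up, grow the cells in the old medium and transfer them at high density into the new one for production. Judge the result in mg per litre per day, and keep the old medium if it still wins.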